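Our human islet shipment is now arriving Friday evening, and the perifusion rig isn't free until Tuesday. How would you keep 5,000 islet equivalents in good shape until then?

Culture them over the weekend, since four days is routine for a decent human preparation. Use CMRL 1066 with about 5.5 mM glucose, glutamine, antibiotics and 10% serum or 0.5 to 1% human albumin, or the supplier's recommended islet medium.

Unpack them on Friday night. Let them settle or spin gently, around 180 g for one to two minutes, and resuspend in fresh medium using wide-bore tips. Spread them across three or four untreated 10 cm dishes with 10 to 12 mL each, which keeps the medium shallow and limits hypoxia. Avoid swirling, because it piles them in the centre.

Keep them at 37°C with 5% CO2, and change the medium on Saturday to remove shipping debris, then again on Monday. If the preparation is impure or nobody can come in, holding at 22 to 24°C in a CO2 incubator slows central necrosis. In that case, return them to 37°C on Monday for overnight recovery.

Expect to lose some mass, so photograph them on arrival and recount on Monday. A small static glucose stimulation that day will tell you whether they are worth the rig time. On Tuesday, handpick similarly sized islets with smooth edges and no dark centres, and record the culture time so you can match it for later donors.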